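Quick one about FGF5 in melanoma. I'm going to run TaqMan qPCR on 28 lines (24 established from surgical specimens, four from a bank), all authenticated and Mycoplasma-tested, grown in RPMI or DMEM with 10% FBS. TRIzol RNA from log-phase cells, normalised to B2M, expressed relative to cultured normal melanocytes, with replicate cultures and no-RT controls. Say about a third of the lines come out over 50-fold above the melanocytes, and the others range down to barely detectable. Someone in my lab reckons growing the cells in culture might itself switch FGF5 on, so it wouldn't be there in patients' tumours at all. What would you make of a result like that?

Let's imagine that we report high FGF5 in a subset of melanomas, every control looks fine, and the tumours turn out to have none. Which step fooled us? Authentication, Mycoplasma tests and no-RT controls cannot see what culture does to a cell, so your colleague has picked a real blind spot, and FGF5 can respond to growth factors.

But what would that explanation require? All 28 lines grow on plastic in 10% serum and are harvested in log phase, yet they run from barely detectable to over 50-fold above melanocytes, which are themselves cultured. A general culture switch would not give us that spread. Melanocyte medium usually differs, which could move our baseline, but that cannot create differences among the melanoma lines. We would need culture to induce or select for strong expression in just some lines, from tumours that all lacked it. That is possible, but stable differences inherited from the tumours are the simpler explanation. We should just check that the high lines don't sort by RPMI versus DMEM.

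We could also have been fooled by the denominator. Some melanomas lose or reduce B2M expression, which would inflate FGF5 ratios. To manufacture 50-fold, though, B2M would have to come up five to six cycles late at equal RNA input in about nine lines. That is unlikely and would be obvious in the raw Ct values. Likewise, a melanocyte signal near the detection limit would make the exact fold changes soft while leaving the ranking intact.

So we would take the result as it reads: FGF5 mRNA is strongly overexpressed in about a third of these lines, and probably marks a real subset of melanomas. A pure culture artefact is the less likely reading. To state its presence and frequency in patients, we would follow up with in situ hybridisation or validated staining of tumour sections, ideally from the specimens that gave the high and low lines.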